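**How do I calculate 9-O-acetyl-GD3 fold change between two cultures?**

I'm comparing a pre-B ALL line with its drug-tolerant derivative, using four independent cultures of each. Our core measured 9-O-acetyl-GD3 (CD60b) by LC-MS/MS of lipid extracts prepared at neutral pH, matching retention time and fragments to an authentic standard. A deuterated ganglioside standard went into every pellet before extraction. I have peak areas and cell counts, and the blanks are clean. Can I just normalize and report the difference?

Yes, ordinary normalization is right for these data.

CD60b measurements are ambiguous when they come from antibody staining of cells, because clones such as D1.1 also bind leukemia glycoproteins. Your core identified extracted lipid by retention time and fragmentation, with no antibody involved. That ambiguity does not arise, and you can proceed as follows.

1. Check that the peaks are integrated consistently and lie above the quantification limit and within the linear range. Ask the core to dilute and rerun anything that saturated the detector.

2. For each sample, divide the analyte area by the area of the deuterated standard. Since the standard went in before extraction, this helps correct for differences in recovery and injection.

3. Adjust for input. With the same amount of standard in each pellet, normalized abundance = (analyte area / standard area) / millions of cells. If the derivative's cells are noticeably larger, mention that, since you are reporting content per cell.

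4. If the core lists several ceramide species, calculate each separately. For an overall figure, combine the same species in every sample and say which you included.

5. Average any repeat injections within a culture. Your independent cultures are the replicates, so you have four values per group.

6. Take log2 of those values and subtract the parental mean from the derivative mean. Calling that difference d, the fold change is 2^d. Calculate a Welch 95% confidence interval for d and transform its limits in the same way.

7. Plot all eight values and report the fold change with its interval. State that extraction was neutral, because readers will want to know that the alkali-sensitive acetyl group was preserved.

You can describe the result as relative cellular 9-O-acetyl-GD3 content. If you later want picomoles per million cells, ask for a calibration curve made with the authentic standard.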